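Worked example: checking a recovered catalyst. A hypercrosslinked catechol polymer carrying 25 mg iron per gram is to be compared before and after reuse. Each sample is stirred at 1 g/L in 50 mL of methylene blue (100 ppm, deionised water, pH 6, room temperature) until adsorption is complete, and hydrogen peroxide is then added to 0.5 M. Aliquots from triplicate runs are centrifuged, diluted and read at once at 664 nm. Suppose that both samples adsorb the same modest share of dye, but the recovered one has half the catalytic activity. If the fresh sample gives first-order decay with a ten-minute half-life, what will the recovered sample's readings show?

Adsorption is complete and equal, so both runs start from the same absorbance. The fresh rate constant is 0.693/10, or 0.069 per minute.

Could fading or direct bleaching by peroxide contribute? It would have to act within tens of minutes to matter. Methylene blue is stable in room light over that time, and unactivated peroxide at pH 6 and room temperature attacks it only slowly, even at 0.5 M. Halving the catalytic activity therefore halves the observed constant, to about 0.035 per minute.

The recovered sample will show first-order decay with a half-life of about twenty minutes, reading roughly 71%, 50%, 25% and 12.5% of its post-adsorption absorbance at 10, 20, 40 and 60 minutes.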